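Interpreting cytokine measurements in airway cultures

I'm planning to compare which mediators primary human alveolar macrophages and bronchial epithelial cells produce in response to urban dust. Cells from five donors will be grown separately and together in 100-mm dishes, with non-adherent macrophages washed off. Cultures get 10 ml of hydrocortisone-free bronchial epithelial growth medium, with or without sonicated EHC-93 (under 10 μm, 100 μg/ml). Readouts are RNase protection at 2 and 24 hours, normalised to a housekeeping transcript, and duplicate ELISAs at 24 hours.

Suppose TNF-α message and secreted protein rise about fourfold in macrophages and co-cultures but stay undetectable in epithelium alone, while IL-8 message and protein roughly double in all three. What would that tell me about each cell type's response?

I'll start with the cells making the message. The dose is 1 mg per dish, roughly 18 μg/cm², so I wonder whether dying cells could explain the changes. Leakage would have to supply most of the extra protein, but macrophages store little TNF-α, and rupture would not raise its transcript fourfold relative to a housekeeping message. Detached cells drop out of the RNA harvest while leaving their protein in the medium, so some death could shift the ratios. Still, matching rises in message and protein point to active production, especially if the message is already up at 2 hours.

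Next I follow the protein into the medium, where it can bind receptors, be degraded or stick to dust that is removed before the ELISA. IL-8 is basic and could well adsorb. That would understate its rise, though, and agreement with the RNA suggests the loss is modest. To conceal epithelial TNF-α, such losses would also have to erase its transcript, which they cannot do.

Finally, the co-culture harvest pools both cell types, so I can assign sources directly only from the separate cultures.

I would conclude that macrophages respond to the dust by making more TNF-α and IL-8, while epithelial cells make more IL-8 without needing macrophages and produce no detectable TNF-α. The co-culture TNF-α most likely comes from macrophages, and its IL-8 probably comes from both. Similar fold changes give no sign of synergy, and I would need absolute amounts per cell to say which type supplies more IL-8.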